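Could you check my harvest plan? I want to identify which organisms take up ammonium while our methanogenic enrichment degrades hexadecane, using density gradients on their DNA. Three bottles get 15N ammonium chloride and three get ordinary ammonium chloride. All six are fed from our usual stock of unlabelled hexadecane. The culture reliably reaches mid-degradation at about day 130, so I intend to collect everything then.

Go ahead and collect all six on day 130. Separate schedules become worthwhile when a methanogenic culture has to grow on a uniformly 13C-labelled long-chain alkane, which can put it weeks behind its controls. Your label is in the ammonium, and both groups eat the same ordinary hexadecane on which your timing was established, so that concern doesn't apply. A single date also preserves your triplicates. Record methane at collection as you normally would, then compare each taxon's DNA density between the two nitrogen treatments.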